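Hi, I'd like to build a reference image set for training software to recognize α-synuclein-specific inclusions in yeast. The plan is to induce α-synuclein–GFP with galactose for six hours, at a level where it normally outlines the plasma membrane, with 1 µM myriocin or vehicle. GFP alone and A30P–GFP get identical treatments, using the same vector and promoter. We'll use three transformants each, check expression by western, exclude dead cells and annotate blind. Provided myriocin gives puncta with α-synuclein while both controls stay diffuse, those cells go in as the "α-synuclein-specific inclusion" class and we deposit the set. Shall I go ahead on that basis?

At this expression level, α-synuclein–GFP starts on the plasma membrane. GFP alone is soluble, and A30P binds membranes poorly and is largely cytosolic in yeast. The test protein therefore differs from both controls in where it sits, as well as in any tendency to form inclusions.

That matters because myriocin blocks the first step of sphingolipid synthesis, altering membrane organization and traffic. If treatment produces membrane patches, invaginations or accumulated vesicles, a fluorescent protein riding on those membranes could appear punctate without aggregating. Neither cytosolic control would reveal such structures. Puncta with α-synuclein and diffuse signal in both controls are thus expected whether the drug induces specific inclusions or simply rearranges the membrane that α-synuclein coats.

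The other safeguards do not separate these readings. The shared vector and western address expression differences, three transformants address clonal oddities, and excluding dead cells removes a source of bright artefacts. Vehicle shows that the puncta depend on the drug, which both explanations predict. Blind annotation prevents bias, but an unbiased observer can still mistake a cluster of vesicles for an inclusion. The risk is consequential because software trained on the deposited images would inherit the label and might learn to call any disturbed membrane α-synuclein-specific.

The missing comparison is an unrelated protein on the same membrane face. GFP carrying the lipid-anchored tail of Ras2 would serve, expressed from the same vector and promoter, with comparable peripheral fluorescence and the same six hours of myriocin or vehicle. If it remains smooth while α-synuclein forms puncta, general membrane rearrangement becomes unlikely, and the class can be deposited under the proposed name with these control images included. If it forms similar puncta, the images cannot support specificity, even though some α-synuclein might be aggregated, and the class should be deposited as myriocin-induced puncta of membrane-associated proteins.

The present acceptance rule is therefore insufficient. Add the membrane-anchored GFP strain to the experiment, and let its result determine the label before anything is deposited.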